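Turning a biological process down seldom turns it off, and whatever remains can compound. Consider bacteria carrying a transposon and a repressed but hyperactive enzyme that moves it. Colonies appear, yet the line dwindles over successive passages, probably because occasional leaky expression does damage in every generation.

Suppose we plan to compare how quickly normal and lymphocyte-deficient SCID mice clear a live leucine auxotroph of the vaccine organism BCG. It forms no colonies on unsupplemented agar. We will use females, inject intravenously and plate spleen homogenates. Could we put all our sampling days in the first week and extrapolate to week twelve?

That schedule assumes a complete block, and a small leak takes time to show. Our first week resembles those reassuring first colonies. If tissue leucine permits slow division, we could predict clearance while the burden is about to climb.

For this strain, that is only a suspicion. But Toxoplasma ΔompdcΔup, which responds to about 1 µM uracil, multiplies without reverting and kills Rag1−/− mice, probably by scavenging.

Since an empty plate cannot promise arrest in an animal, measure the rescue threshold before fixing dates. Grow washed bacteria in zero leucine and a twofold series, beside an auxotroph that SCID mice tolerate. If yours needs much less, assume growth. Either way, pilot with samples across all twelve weeks and humane endpoints, replating isolates with and without leucine.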